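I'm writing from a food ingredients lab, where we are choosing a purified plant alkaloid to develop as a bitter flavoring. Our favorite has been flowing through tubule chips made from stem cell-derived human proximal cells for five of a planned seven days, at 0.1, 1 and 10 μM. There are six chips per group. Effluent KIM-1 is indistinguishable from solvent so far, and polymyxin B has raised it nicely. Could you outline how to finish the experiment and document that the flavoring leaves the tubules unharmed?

Keep the chips intact on day seven, because your conclusion depends mainly on examining the cells. KIM-1 reaches the effluent through regulated production and shedding. Your control proves that polymyxin sets this off, but leaves open whether alkaloid injury would. A chemical can kill tubule cells and still produce no rise at a tenfold higher dose. This is documented for few compounds, and your alkaloid may well be harmless. Here is how to find out.

First, measure death in every group, including solvent and polymyxin. Deliver a mixture of 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, and hold the chips at 37 °C for another 10 minutes. Image no fewer than three randomly chosen regions of each tubule. Percent viability equals 100 × (nuclei − dead cells) / nuclei. Each chip counts once, and the spread among chips tells you whether you need more. A quick plate assay is no replacement, as it can miss doses that injure during prolonged perfusion.

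Second, establish what the cells received. Save feed medium, effluent and cell lysates for LC–MS/MS of the alkaloid and its metabolites. Pass the same feed through a chip without cells to estimate what the hardware removes. Healthy tubules tell you little if the compound never reached them, whereas metabolites show that it entered the cells.

Third, reserve parallel chips for RNA sequencing to look for sublethal changes. Check any affected pathway with a matching functional assay, such as cell cycle analysis.

Finally, match the claim to the evidence. More death than in solvent controls means injury regardless of KIM-1, although it does not establish dietary harm. Negative direct measures with demonstrated exposure justify "no detectable injury", preferably repeated in lines from several donors. With the ELISA alone, you can state only that release was not increased at the nominal concentrations and that injury is unresolved.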